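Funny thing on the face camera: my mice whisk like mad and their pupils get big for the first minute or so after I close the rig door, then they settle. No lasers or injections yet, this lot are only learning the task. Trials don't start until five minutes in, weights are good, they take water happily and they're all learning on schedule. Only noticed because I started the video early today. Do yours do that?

That's very common in mice, and nothing you describe sounds wrong. Whisking and pupil dilation go together when a mouse becomes alert, and the door closing brings a noise, a little vibration and a change in the air just after handling. If it also makes the rig darker, that widens the pupils too.

Yours settle about four minutes before the first trial, and they're drinking, holding their weight and learning on schedule, so I'd keep the routine as it is. The clip is worth saving, though, as a big, clear bout like that is handy for testing pupil or whisker tracking later.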